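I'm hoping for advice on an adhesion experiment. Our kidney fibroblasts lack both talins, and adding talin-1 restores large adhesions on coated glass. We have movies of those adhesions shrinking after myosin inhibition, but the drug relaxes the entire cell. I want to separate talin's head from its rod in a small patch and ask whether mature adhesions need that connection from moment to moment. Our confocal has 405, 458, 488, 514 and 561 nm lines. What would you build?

Build two chains, dividing talin-1 after residue 447: head–mCherry–AsLOV2(V416L) and Zdk2–YPet–rod. They associate strongly enough to carry talin's load for minutes, yet dim blue light parts them. V416L is important because it is slow to reattach between pulses.

I would skip the obvious PhoCl or PhoCl2c insertion. Being under tension does not guarantee fast release, and in talin you can use a few hundred times more intensity without getting collapse. The cause is unclear.

Establish that your cells spread in darkness only when given both chains. Observe at 514 and 561 nm, leaving 488 nm off to prevent activation. Pulse the patch repeatedly at 458 nm, starting around 3 mW/cm² with four scan iterations. Match that exposure in cells with light-insensitive AsLOV2 (C450A, L514K, G528A, L531E and N538E together), which should show nothing.

Within tens of seconds, YPet should slide inward from mCherry and local area should drop below baseline, sparing unlit adhesions. If the change is slight, pulse more frequently within the control's tolerance, and try applied stress before dismissing the connection.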